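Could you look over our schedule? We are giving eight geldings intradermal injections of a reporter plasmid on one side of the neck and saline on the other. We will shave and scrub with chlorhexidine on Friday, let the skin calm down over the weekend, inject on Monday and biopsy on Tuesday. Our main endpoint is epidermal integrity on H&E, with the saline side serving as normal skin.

Shaving early and waiting is the common plan, but a weekend does not guarantee healing. On Tuesday even your saline side may look fine yet contain microscopic ulcers and inflammation, masking any harm from the plasmid. Use gentle clipping on both sides and move shaving to just before the punch. That change has not been tested, so biopsy a trial patch first. Also sample uninjected prepared skin and untouched skin to establish the background. Count only excess ulceration as a plasmid effect, and if controls are ulcerated, do not call equal scores safe.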